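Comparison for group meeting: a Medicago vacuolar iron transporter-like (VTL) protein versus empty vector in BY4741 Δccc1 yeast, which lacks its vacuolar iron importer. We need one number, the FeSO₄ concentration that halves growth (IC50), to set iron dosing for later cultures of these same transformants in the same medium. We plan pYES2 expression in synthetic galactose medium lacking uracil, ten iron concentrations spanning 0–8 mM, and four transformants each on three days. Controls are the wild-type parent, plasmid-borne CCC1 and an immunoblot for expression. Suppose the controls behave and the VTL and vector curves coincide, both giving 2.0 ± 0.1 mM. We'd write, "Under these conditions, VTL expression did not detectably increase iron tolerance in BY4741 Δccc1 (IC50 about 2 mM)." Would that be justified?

The proposed sentence is a narrow one, so the question is whether a real gain in tolerance could hide behind two matching curves.

That could happen if something other than iron limited growth. Millimolar FeSO₄ can acidify the medium, oxidize and precipitate, and precipitate can distort optical density. However, if these effects swamped the assay, the wild type and the CCC1 plasmid would also fail to separate from the vector. Their expected behaviour shows that vacuolar iron sequestration produces a detectable benefit in this medium. The dissolved iron concentration may differ from the amount added, but the amount added is what is needed for dosing the same transformants in the same medium.

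Failed induction would also give matching curves, but the immunoblot addresses that. An unrepresentative clone or a bad day cannot reasonably explain agreement across four transformants and three days. Nor is the range a problem, since 2 mM lies well inside it, and an uncertainty of about 5% leaves room only for a small shift, which "detectably" allows for.

The strongest remaining possibility is that the plant protein is made but misfolds or fails to reach the yeast vacuolar membrane. A blot cannot exclude this, and it would undermine a claim that VTL does not transport iron. Yet the authors claim only that expressing it did not detectably increase tolerance in this strain under these conditions. That remains true whatever the reason, and the IC50 remains the right dosing figure for these cells. Localization or transport measurements would change neither.

Given the supposed results, the statement is justified as written. The comparison should go ahead as planned, with about 2 mM taken as the IC50 for both sets of transformants.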